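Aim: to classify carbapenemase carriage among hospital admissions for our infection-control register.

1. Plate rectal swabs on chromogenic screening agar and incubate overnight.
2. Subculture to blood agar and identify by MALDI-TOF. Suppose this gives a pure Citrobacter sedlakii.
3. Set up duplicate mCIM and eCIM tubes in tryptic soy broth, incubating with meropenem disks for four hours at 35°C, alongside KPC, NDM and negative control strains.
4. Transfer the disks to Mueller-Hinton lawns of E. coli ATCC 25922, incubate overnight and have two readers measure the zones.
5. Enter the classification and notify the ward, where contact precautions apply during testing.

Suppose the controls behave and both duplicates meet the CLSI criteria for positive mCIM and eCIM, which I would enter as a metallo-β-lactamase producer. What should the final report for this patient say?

Before this result becomes a lasting register entry, I want to separate what was observed from what is inferred. A positive mCIM shows that the isolate inactivated meropenem, and a positive eCIM shows that less was inactivated with EDTA present. Neither identifies the enzyme. Bad disks, a faulty lawn or misread zones are unlikely given the controls and two readers. The culture is pure, and the method is intended for Enterobacterales, so I accept the measurements.

The species gives me pause, however. Citrobacter sedlakii carries a chromosomal class A β-lactamase, Sed-1. This is a serine enzyme and is not usually counted as a carbapenemase, but with strong expression, even slow hydrolysis could plausibly deplete a disk over four hours. EDTA would not inhibit Sed-1 directly, which favours a true metalloenzyme. Yet EDTA also disturbs the outer membrane and can restrict growth and enzyme production, so it could suppress marginal meropenem destruction and mimic metalloenzyme inhibition. The control strains do not share this background, and duplicates would simply repeat the effect.

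I cannot dismiss the result either, because this species can acquire NDM and related enzymes. A false entry could bring prolonged isolation, cohorting with true carriers and misdirected treatment, while a false dismissal could allow spread. As contact precautions already apply, waiting briefly for confirmation costs little.

I see a credible risk of misclassification, although I am unsure how often it occurs, and I am fairly confident that these tests alone cannot settle it. My one change is to confirm the mechanism by carbapenemase PCR covering NDM, VIM and IMP, with referral for sequencing if negative, before finalising the register entry. Meanwhile I would report: “Citrobacter sedlakii isolated, with positive mCIM and eCIM. Metallo-β-lactamase production is unconfirmed, as this species’ intrinsic β-lactamase may affect these tests. Continue contact precautions pending molecular results.” The final report should name a metallo-β-lactamase producer only if that follow-up supports it.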